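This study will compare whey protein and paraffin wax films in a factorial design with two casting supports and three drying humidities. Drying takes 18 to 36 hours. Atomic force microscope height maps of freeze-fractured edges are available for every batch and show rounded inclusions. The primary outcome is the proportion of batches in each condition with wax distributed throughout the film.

Batches will be classified from stained sections, because height maps, like electron micrographs of fractures, record relief and can miss wax layers adjoining protein. We will recast every condition using wax dyed with Sudan III and inspect cross-sections by light microscopy at about 200× against unwaxed controls. Air and support faces will each undergo electron microscopy in several fields. A band at either face, together with inclusions, will count as partial stratification. Dispersion will require staining throughout and concordant surfaces. Since evidence for such layering is sparse, neither outcome will be presumed.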